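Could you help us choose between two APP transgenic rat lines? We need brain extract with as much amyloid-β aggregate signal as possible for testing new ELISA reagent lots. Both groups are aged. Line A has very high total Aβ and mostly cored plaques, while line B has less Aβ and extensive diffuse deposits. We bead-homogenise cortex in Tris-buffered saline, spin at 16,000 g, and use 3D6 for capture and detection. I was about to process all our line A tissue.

Pilot line B before committing. Your spin should remove most dense cores but probably retains fragments of diffuse plaques, so B could give more signal from less total Aβ. At 100,000 g, A could lead instead. This expectation rests on limited mouse evidence and needs checking in rats.

First, process a little cortex from each line identically. Split each 16,000 g supernatant, spin one part at 100,000 g, and run both in dilution series. From the two concentrations, calculate the sedimentable share, 1 − C100/C16.

Next, multiply each 16,000 g supernatant's volume by the dilution factor that reaches your target signal. Use whichever line yields more per gram of cortex.

If its sedimentable share is high, you are dispensing a suspension. Hold homogenisation constant, skip any further clearing spin and mix as you aliquot. Compare the first and last tubes, and test signal after freezing, since uneven aliquots could masquerade as differences between reagent lots.

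Recheck the choice if you change antibodies, and do not take a strong signal as evidence of abundant small oligomers.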